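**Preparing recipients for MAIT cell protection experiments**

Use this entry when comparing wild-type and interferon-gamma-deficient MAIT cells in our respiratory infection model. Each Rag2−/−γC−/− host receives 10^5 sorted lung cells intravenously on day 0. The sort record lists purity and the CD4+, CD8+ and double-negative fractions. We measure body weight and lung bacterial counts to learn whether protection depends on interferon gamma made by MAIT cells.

1. Inject 0.1 mg each of anti-CD4 and anti-CD8 intraperitoneally on days 2 and 6, because conventional T cells left after sorting otherwise multiply.
2. Stop dosing and wait until at least day 14, so the graft stabilises.
3. Analyse all three MAIT subsets. Although many of the cells express the targets, eventual MAIT frequency and subset proportions change little, while conventional T cells become undetectable.
4. Check purity, counts and subsets against untreated recipients for each genotype, because the supporting evidence is limited and modest shifts are possible.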